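A dot blot with the S9.6 antibody is meant to measure DNA:RNA hybrids. The antibody also binds double-stranded RNA, which survives routine purification, so spots overstate the hybrids unless that RNA is first digested away.

Chemists likewise use infrared spectra to measure polymer grafted onto cellulose. Loose polymer particles become trapped when the cellulose is precipitated, withstand washing and count as graft. Both methods credit the target with something that cleaning left behind.

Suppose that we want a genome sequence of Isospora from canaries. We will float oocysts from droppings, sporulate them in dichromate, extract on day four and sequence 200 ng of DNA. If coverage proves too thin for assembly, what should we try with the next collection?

That input is another total, and totals include whatever accompanies the target through purification. Bird and bacterial DNA could inflate it as RNA darkens the spot, so deeper sequencing might mostly buy foreign reads.

In the related Eimeria tenella, fresh oocysts can yield almost no parasite sequence. On limited evidence, five weeks of storage improves nuclear coverage roughly fortyfold, mostly well after sporulation, probably because contaminating DNA decays. Organellar reads remain minor.

For Isospora this needs testing. Keep the oocysts agitated in 2% potassium dichromate at about 21°C, allowing five weeks. Measure parasite nuclear copies per nanogram by qPCR in weekly aliquots, and extract the remainder when that value levels off.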